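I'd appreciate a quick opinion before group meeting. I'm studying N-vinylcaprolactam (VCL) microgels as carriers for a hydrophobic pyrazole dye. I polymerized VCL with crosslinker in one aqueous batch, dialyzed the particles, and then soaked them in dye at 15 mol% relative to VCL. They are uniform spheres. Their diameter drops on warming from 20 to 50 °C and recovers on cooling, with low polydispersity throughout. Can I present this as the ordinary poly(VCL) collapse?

Yes, you can. VCL risks being left out of particles when a fast-reacting comonomer with hydrophobic groups near the backbone is present during batch polymerization. Your pyrazole arrived after the network had been formed and purified, so it could not have affected VCL incorporation. Reversible shrinkage with a consistently narrow distribution supports the usual interpretation. Plot diameter against temperature for heating and cooling, take the midpoint of the drop as the transition temperature, and report the ratio of swollen to collapsed diameter for the dye-loaded particles.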